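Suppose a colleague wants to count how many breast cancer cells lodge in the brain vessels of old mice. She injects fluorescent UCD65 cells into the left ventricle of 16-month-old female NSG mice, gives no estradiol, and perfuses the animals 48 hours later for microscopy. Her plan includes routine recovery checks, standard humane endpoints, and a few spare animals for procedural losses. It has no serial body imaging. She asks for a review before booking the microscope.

Her plan is suitable as written. Aged NSG mice need more extensive planning when they are kept for weeks or months after receiving UCD65. Over that time, the line produces brain and extracranial metastases without added estradiol, and someone relying on its behavior in young mice can badly underestimate the burden.

Here, every animal is collected at 48 hours. That allows cells to lodge in vessels but is too short for them to form metastases that would affect welfare or obscure the count. Whatever supports later growth in an old host, these mice will not reach that stage.

Serial body imaging would therefore add nothing to her answer. She also has no need for a months-long growth pilot or the large allowance for age-related deaths used in a long study. The relevant risks are those of anesthesia and cardiac injection in older animals, which her recovery checks, endpoints, and spares already cover.

She should book the microscope, perfuse on schedule, and count the lodged cells in her usual way.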